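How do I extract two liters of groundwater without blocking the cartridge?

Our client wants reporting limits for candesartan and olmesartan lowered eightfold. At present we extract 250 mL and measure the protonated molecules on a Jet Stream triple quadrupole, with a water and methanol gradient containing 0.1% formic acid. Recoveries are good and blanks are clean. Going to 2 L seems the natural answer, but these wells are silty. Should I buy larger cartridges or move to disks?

You may be able to stay at 250 mL. On your source, replacing formic acid with 1 mM ammonium fluoride can give most sartans around ten times the positive-ion signal. Someone expecting a mere doubling would dismiss that change, yet it could cover your whole shortfall. Extracting more water takes longer and concentrates more matrix too.

Before ordering anything, inject 2 µL of a 5 ng/mL standard several times with each eluent. Much stronger standards can saturate and conceal the improvement. Flush well at the changeover, and open the retention windows so that shifted peaks are caught. For each drug, divide the average fluoride area by the average formic acid area. This matters because the tenfold estimate has a narrow basis and individual sartans may fall short.

Next, dilute until the weaker transition has a signal-to-noise ratio of 10, and verify that limit in well water extracts. Keep labeled surrogates, and look for 80–120% from 100 × (spiked extract area − unspiked extract area) / solvent standard area. Increase the sample volume only by whatever factor is still missing.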